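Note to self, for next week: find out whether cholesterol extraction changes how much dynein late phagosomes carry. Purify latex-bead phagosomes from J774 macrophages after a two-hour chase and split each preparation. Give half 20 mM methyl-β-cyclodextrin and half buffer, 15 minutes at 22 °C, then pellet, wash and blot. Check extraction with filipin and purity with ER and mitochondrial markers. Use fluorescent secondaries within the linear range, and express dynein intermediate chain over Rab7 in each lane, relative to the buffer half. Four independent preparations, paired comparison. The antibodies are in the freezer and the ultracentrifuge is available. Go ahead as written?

The blot yields dynein intermediate chain signal divided by Rab7 signal, and the intended meaning is dynein per phagosome. For that translation to hold, fluorescence must track protein, the protein must belong to phagosomes, and Rab7 per phagosome must be the same in both halves.

Working in the linear range supports the first requirement. Bead purification and the ER and mitochondrial markers support the second, while splitting each preparation cancels differences in maturation and starting purity. Filipin will establish that cholesterol was actually removed.

Nothing establishes the third. Rab7 is a sensible marker of late phagosomes, but here it is attached by geranylgeranyl groups to the very membrane being extracted. At 20 mM, methyl-β-cyclodextrin can remove phospholipid as well as cholesterol and may release lipid-anchored proteins, which the wash would then discard. Rab7 also helps recruit dynein through RILP, in a complex that includes the cholesterol sensor ORP1L, so the two proteins could well leave together. If each fell by half, the ratio would report no change despite a substantial loss of dynein. If only Rab7 fell, dynein would appear to rise. Such loss is a risk and not a certainty, but four paired preparations would simply reproduce the bias, and filipin would not reveal it.

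Raw Rab7 intensity cannot settle the matter, because a weaker band could equally reflect poorer pellet recovery. The denominator has to count phagosomes independently of their membranes. The latex beads do so, since cyclodextrin cannot extract them, and their concentration is quickly read by turbidity against a bead dilution series.

The experiment should go ahead next week with one change: measure beads in each half after the final wash, load equal bead numbers, and express dynein per bead. Rab7 stays on the blot as a second outcome. If Rab7 per bead holds steady, the original ratio can be reported alongside; if it shifts, the ratio should be dropped and the two proteins reported separately.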